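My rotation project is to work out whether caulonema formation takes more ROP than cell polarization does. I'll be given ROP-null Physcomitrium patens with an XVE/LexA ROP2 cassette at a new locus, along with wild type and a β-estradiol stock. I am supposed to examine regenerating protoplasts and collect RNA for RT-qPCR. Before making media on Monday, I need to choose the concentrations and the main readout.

ROP2 can restore development stage by stage below 1 nM, and merely doubling estradiol can change the stage. Tenfold steps could merge my two thresholds. I'll locate them by cell morphology, since the lowest increments probably add too little transcript for RT-qPCR to distinguish.

Some lines need 1 µM to peak, so I can't declare a ceiling or failure without it. Extra expression or rescue there means titrating from 1 nM upward, while differences among low doses mean trying tighter spacing.

Monday's plates will be 0, 0.02, 0.2, 0.4 and 0.9 nM and 1 µM.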